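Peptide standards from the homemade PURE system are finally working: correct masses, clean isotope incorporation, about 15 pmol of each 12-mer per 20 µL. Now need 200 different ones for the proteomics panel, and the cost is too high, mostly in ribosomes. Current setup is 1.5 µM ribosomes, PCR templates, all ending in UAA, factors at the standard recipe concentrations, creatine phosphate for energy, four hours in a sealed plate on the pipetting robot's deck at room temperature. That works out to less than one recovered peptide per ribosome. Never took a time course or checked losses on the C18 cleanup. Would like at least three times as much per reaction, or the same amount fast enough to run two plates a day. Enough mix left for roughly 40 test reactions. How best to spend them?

My best bet is warming the reaction to 37°C. You recover 15 pmol from 30 pmol of ribosomes, and a 12-mer depends heavily on initiation, termination and recycling, all of which slow at room temperature. Next I'd suspect cleanup losses, then limiting factors or peptidyl-tRNA drop-off.

Use one representative peptide, and quantify against a known amount of its light version added at the quench.

1. Spend 12 reactions on room temperature, 30°C and 37°C, with four replicates each, withdrawing 2 µL at 0.5, 1, 2 and 4 hours. Use a heated lid. Steady accumulation means speed is limiting, while an early plateau suggests depletion or trapped ribosomes.
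2. Spend four on recovery, using a hydrophilic and a hydrophobic peptide and adding the light standard before or after C18. Below about 70% recovery, try low-binding plastic, loading in 0.1% TFA without acetonitrile, or a polymeric sorbent.
3. Spend 12 at the best temperature on six conditions in duplicate: unchanged, fivefold RRF with extra EF-G, threefold RF1 and RF3, threefold initiation factors, threefold template, and about 0.5 µM peptidyl-tRNA hydrolase. Standard PURE lacks the hydrolase, so dropped peptidyl-tRNAs accumulate and tie up tRNA. Look for truncated products in that condition.
4. Spend four combining the winners at 1.5 and 0.5 µM ribosomes, in duplicate. Equal yield from a third of the ribosomes gives you much of the saving you need.
5. Use the last eight on varied panel peptides, checking masses and isotope incorporation again.

Your target is 45 pmol per reaction, or 15 pmol within about two hours. If heat does it, just move the sealed plate to a thermocycler after dispensing.

If yield still plateaus early, try feeding fresh energy mix and amino acids in the next batch. Also check how much you really need: at 50 fmol per injection, 15 pmol provides 300 runs, so 5 µL reactions might solve the cost problem by themselves.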